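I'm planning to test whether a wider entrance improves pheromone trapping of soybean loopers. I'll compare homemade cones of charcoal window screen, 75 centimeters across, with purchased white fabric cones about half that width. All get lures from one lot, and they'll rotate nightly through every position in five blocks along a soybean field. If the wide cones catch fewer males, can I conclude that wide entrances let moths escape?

Best answer: Most people would worry about some spots getting more moth traffic, but your full rotation takes care of that.

What remains is that your designs differ in how easily they can be seen. An insect homing on a smell may rely partly on vision, and then a comparison of shapes also becomes a comparison of visibility. Your wide cones are also the dark ones, so any difference in catch would mix the effect of width with that of shade.

Soybean loopers appear to favor darker traps, so charcoal screen could flatter your wide cones, and white cloth may lower the catch. Corn earworm males, though, appear to locate traps partly by brightness against foliage, even at night. Bare wire cones underperform for them, and white cheesecloth improves the catch by anything from a modest margin to severalfold.

So build both widths from the same screen, and run each both bare and wrapped in white cheesecloth. Cover the cone and collector with the same weave and number of layers, keeping entrance and funnel open. Retain your rotation, and divide each catch by its block's total that night. Comparing widths within a covering tests your idea, while comparing coverings within a width should show whether loopers respond to the cloth.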